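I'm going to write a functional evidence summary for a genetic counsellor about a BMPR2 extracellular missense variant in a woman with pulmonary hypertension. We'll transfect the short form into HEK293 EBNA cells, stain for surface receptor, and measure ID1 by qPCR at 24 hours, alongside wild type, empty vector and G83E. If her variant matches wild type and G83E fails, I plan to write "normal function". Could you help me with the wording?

Readings like these come from a receptor working in a particular host under particular assay conditions. BMPR2 N126S looks normal by your two tests, yet fails to drive a reporter in liver and endothelial lines. G83E fails in all three hosts, so it cannot expose that gap. Whether cells or assay make the difference is unresolved.

Before writing, test her variant, your controls and N126S in EBNA and an endothelial line at three DNA doses. Cotransfect BRE-luciferase and β-galactosidase in triplicate, keeping serum identical. After 48 hours, starve overnight and read both reporters. Divide luciferase by β-galactosidase, then calculate (variant − empty vector)/(wild type − empty vector) for each host and dose.

If only EBNA passes her variant at every dose, report the endothelial defect. If lower doses or matched conditions reveal a defect in EBNA, use those conditions. If both pass it while defective controls fail, write "no defect detected under these conditions". Should the summary be due sooner, tell the counsellor that the variant remains unclassified.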